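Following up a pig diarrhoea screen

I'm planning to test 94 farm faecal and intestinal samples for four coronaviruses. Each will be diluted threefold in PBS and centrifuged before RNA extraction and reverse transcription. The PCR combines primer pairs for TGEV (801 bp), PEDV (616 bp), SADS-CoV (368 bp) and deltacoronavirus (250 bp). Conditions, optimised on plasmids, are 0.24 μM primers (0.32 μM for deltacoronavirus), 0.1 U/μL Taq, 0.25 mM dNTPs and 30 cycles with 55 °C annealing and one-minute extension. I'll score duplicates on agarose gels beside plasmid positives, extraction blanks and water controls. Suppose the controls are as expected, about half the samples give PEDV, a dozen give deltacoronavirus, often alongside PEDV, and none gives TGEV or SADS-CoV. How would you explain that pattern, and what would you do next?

Let's start with what a band means: a primer pair found enough matching cDNA to make a product of that size. Clean blanks argue against contamination, and without real targets we'd expect empty lanes or irregular products, rather than reproducible bands at 616 and 250 bp.

Could abundant PEDV hide another virus by exhausting the shared reagents? Each target has its own primers. Converting all 0.24 μM of the PEDV pair into product would use roughly 0.3 mM of the 1 mM total nucleotide, taking 0.25 mM as the concentration of each. Polymerase can become limiting late, so we might lose a faint target beside a very strong one. However, viruses causing acute diarrhoea are usually shed abundantly, and we already see two amplifying together. Competition also cannot explain why TGEV and SADS-CoV are missing from the many samples with no competing product.

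Plasmids don't test extraction, reverse transcription or faecal inhibition, but all those viral positives show that the process broadly works. We might miss occasional weak samples, which wouldn't overturn the pattern.

So we'd read this as PEDV predominating, with less frequent deltacoronavirus and real coinfections, while TGEV and SADS-CoV were not detected. That is plausible, since TGEV has become uncommon and SADS-CoV is geographically restricted. Next we'd sequence representative bands and confirm a subset, including negatives and mixed infections, by single-target RT-qPCR. We'd then map results by farm and age, and test unexplained diarrhoea for rotavirus, bacterial causes and coccidia.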